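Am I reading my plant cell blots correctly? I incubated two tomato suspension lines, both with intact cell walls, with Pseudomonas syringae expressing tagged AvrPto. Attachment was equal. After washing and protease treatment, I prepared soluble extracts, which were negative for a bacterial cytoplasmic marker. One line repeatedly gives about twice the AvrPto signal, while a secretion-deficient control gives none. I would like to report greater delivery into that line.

Yes, that is a reasonable reading. With animal cells, you would need to ask whether one line engulfs more bacteria, since effector from internalized bacteria resists protease and can pass for injected protein. Your cells have intact walls and do not engulf P. syringae, which delivers its effectors from outside. There is consequently no internal population to count. Go ahead with ordinary densitometry: use unsaturated exposures, normalize AvrPto to total plant protein, and give the ratio between lines with its variation across independent cultures.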